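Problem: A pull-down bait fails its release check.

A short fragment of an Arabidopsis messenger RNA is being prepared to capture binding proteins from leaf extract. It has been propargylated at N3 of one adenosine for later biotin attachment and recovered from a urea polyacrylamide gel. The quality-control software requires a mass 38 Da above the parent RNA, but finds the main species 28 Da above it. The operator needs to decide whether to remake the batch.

Likely cause: The specification describes the crude product. During denaturing gel purification, N3-propargyladenosine takes up water, opens to a formamide (+56.03 Da) and sheds the formyl group. The resulting aminoimidazole (+28.03 Da) is the expected bait and has a working alkyne. It is easily misread as a dimethylated or formylated contaminant.

Action: Hold the batch and click a little to biotin azide with copper catalyst, treating parent RNA identically. A gel shift confined to the bait confirms the handle. Next, compare spectra of parent, freshly reacted and purified RNA. If +38.02 becomes +28.03 on purification, correct the specification and release the batch.

If doubt remains: Analyse a nucleoside digest by positive-mode LC-MS, extracting m/z 296.13 (deformylated), 324.13 (formamide) and 306.12 (ring intact). The absence of a new UV peak means little, since the product apparently absorbs weakly at 260 nm and may co-elute with guanosine.

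Limits: Do not copy this specification to N3-methyl or N3-allyl RNA, which converts only partly. For other clean-up procedures, search for all three forms, because the step that drives conversion has not been identified.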